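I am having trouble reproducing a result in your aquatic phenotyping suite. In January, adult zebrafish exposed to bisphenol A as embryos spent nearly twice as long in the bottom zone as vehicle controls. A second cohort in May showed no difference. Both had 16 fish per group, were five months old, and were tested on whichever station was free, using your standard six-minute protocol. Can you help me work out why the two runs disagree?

I'd look first at which station each fish used, because differences in lighting, vibration or temperature can create or hide an effect when groups are unevenly spread. I can't see the suite's records, so ask its staff for bookings and any equipment or software changes.

Then compare the vehicle groups. If May's controls spent longer on the bottom, a stressful baseline may have masked the effect. If they match January's, all three possibilities below remain open.

1. Testing conditions differed. Plot bottom time by station, time of day and order, and retrack both cohorts with identical zones. If January's effect holds within stations, station bias doesn't explain it. If some stations are enclosed and others open to the room, include both kinds in any retest. Enclosure can hide bottom-dwelling in some mutant shoals without shifting controls, though this may not extend to single fish given bisphenol A.

2. January overestimated the effect, which is easy with 16 fish, especially from one tank per treatment. Test the treatment by cohort interaction, since the runs may not differ statistically.

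3. The exposure or fish differed. Compare stock preparation, solvent, exposure window, parents, density and sex ratio. Worn polycarbonate can also leach bisphenol A into controls.

If you still have both cohorts, retest them with stations matched and treatments interleaved, allowing for age and prior experience. To settle it, expose several split clutches in glass using fresh stock, rear at least four tanks per treatment, and test 30 to 40 fish per group blind, accounting for tank in the analysis.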